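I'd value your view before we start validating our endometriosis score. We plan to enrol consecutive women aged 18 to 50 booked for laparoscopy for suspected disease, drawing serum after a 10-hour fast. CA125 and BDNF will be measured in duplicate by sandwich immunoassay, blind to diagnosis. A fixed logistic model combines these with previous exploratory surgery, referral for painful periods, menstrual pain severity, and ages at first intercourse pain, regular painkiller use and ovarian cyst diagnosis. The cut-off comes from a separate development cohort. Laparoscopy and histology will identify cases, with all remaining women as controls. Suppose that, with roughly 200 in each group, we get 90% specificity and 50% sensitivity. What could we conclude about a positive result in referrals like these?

That would be about 100 true positives and 20 false positives, giving a likelihood ratio of five. Could it be flattering? Overfitting or unusually healthy controls would worry me, but your model and cut-off are fixed beforehand, the assays are blinded, and the controls are consecutive referrals who all undergo laparoscopy. With 200 controls, specificity is also reasonably precise, at roughly 85–94%.

So I think the reading holds. In referrals like these, a positive result raises the probability of endometriosis from about 50% to about 83%. That is useful support for the diagnosis, with roughly one positive in six being false, while a negative result cannot exclude it.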